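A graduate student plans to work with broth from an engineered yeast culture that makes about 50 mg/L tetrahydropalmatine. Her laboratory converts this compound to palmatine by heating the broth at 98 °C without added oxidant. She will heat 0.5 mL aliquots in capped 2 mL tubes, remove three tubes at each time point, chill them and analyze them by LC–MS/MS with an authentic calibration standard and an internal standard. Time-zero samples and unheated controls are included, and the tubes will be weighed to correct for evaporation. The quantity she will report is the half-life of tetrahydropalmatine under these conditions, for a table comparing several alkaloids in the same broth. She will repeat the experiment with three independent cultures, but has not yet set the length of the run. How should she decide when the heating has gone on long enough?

A half-life describes the disappearance of the starting compound, so the run should be judged by how much tetrahydropalmatine remains. Waiting for palmatine to level off could mislead, because the oxidation passes through intermediates and may give side products.

With no oxidant added, the likely ultimate oxidant is oxygen, and the cap that holds in water also fixes the oxygen supply. Is there enough? Each tube holds 25 micrograms of tetrahydropalmatine, or about 0.07 micromoles. Its 1.5 mL of air holds about 13 micromoles of oxygen. At one or two oxygen molecules per conversion, that is roughly a hundredfold excess or more, so the alkaloid cannot exhaust it.

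The broth, however, is reactive too. Residual sugars, amino acids and other metabolites can amount to tens of micromoles per tube, and some consume oxygen at 98 °C. Broth components may also promote the conversion and be used up or destroyed by heat. We cannot tell from the details given whether either effect is large. If one is, the decay will slow or stall, and a plateau could be mistaken for completion. Calculating the time to get halfway to that plateau would then give a misleadingly short half-life.

Other sources of error are already covered. Weighing corrects for evaporation, the internal standard helps with changing instrument response, and the unheated controls reveal losses unrelated to heating. Removing whole tubes also avoids admitting fresh air at each sampling.

She should therefore run one pilot with widely spaced times, perhaps doubling from five minutes, and find when tetrahydropalmatine falls to about an eighth of its time-zero concentration. That spans three half-lives, enough to see whether successive halvings take equal time. If they do, she can confidently use that duration for all three cultures, with six to eight time points and a first-order fit. If the decay stalls or clearly slows, longer heating will not produce a single meaningful rate constant. She should then report the observed time to 50 percent loss in capped tubes, or state that it was not reached, and apply the same rule to every alkaloid in the table.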